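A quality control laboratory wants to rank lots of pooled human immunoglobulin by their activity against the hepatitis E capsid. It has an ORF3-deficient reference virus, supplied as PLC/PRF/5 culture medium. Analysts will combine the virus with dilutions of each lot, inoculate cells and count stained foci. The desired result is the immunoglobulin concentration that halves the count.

If a fraction s of infectious particles is membrane-covered, and antibody neutralizes a fraction n of the rest, relative infection is approximately s + (1 − s)(1 − n). As s approaches one, every lot looks inactive. Deleting ORF3 leaves s high here, because PLC/PRF/5 cells still export enveloped virus abundantly.

Measuring n therefore requires driving s toward zero. Expose the stock to 1% sodium deoxycholate for 2 hours at 37°C, recover it by 50 kDa ultrafiltration and retitrate. Evidence comes from animal sera, so first check a known active lot against treated and mock-treated virus.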